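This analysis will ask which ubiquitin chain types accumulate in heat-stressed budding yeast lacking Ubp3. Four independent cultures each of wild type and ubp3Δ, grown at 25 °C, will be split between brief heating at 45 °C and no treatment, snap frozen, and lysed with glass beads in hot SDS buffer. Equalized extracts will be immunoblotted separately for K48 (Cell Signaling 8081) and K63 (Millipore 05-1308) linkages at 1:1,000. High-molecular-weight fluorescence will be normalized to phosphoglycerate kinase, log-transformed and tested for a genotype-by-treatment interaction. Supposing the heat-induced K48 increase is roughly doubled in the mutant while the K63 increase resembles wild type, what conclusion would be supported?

The K48 and K63 antibodies differ in affinity and in their response to chain length, so their raw signals cannot be compared as amounts of ubiquitin. This does not compromise the planned reading, because each linkage is compared only with itself across genotypes and treatments. Within the linear range of detection, a constant difference in antibody sensitivity cancels in the fold change. Hot SDS lysis also rapidly inactivates deubiquitinases and solubilizes heat-aggregated conjugates, so the extracts should represent what the cells contained.

A heat-induced K48 increase roughly twice that of wild type, supported by the genotype-by-treatment interaction across the four cultures, will be taken to show that Ubp3 normally limits the accumulation of K48-linked conjugates during heat stress. If it is the fold induction that doubles, the interaction will be about one unit on a log2 scale. A similar K63 response in both strains will be reported as no detectable effect of the deletion, with its confidence interval showing how large an effect remains possible.

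The supported conclusion is that loss of Ubp3 preferentially increases heat-induced K48-linked conjugates, of the two linkages examined. This fits a role for Ubp3 in the handling of proteins marked for proteasomal degradation. Because the blots measure accumulation, they leave open whether Ubp3 trims those chains directly or affects their formation or clearance.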